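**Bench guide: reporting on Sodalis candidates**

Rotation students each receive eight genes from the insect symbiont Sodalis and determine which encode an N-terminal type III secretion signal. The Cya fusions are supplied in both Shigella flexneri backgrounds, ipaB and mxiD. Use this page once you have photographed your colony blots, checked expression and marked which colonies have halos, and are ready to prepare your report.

1. Retest in broth every fusion without an ipaB-only halo, because plates frequently overlook secretion.
2. Blot both strains' exponential-phase pellets and 25-fold concentrated supernatants for Cya, so you can compare retained and released protein.
3. Verify that cAMP receptor protein stays inside and ipaB releases IpaD, to exclude lysis and failed secretion.
4. Estimate the share released, correcting for concentration and loading, because traces of highly expressed fusions prove nothing.
5. Report a signal when that share is clear in ipaB alone. Compare with known secreted and non-secreted fusions, since no validated cutoff exists.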